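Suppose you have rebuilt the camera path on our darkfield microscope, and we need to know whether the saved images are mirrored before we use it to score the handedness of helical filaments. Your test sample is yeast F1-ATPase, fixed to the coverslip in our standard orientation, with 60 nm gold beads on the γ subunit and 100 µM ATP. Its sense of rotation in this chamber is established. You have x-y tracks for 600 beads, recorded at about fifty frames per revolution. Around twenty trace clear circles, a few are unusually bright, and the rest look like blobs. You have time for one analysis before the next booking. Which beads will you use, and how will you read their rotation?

The motor's direction is already known, so all you need from these tracks is whether the saved images preserve its sign. Twenty circles out of 600 would be a worrying selection if you were estimating typical motor behaviour. Here it does no harm, because a circle looks equally clear in a mirror, and choosing by clarity cannot favour either answer.

The blobs probably include stuck beads, loose tethers and working motors whose beads sit too near the axis to show an open ring. Pooling them might recover a directional signal, but twenty good rotors should already settle the question. The unusually bright objects may be aggregates, and brightness alone gives no reason to prefer them.

Could the sampling make forward rotation look backward? That requires more than half a turn between frames, and you average about seven degrees. F1 moves in steps, but even a complete 120 degree step within one frame is read correctly. Occasional backsteps and Brownian jitter will not reverse the accumulated angle over many turns, and bead drag should only slow the motor.

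The remaining trap is the coordinate convention. The usual angle calculation assumes that y increases upward, whereas image rows normally count downward. Overlooking that would introduce exactly the reflection you are trying to detect. Viewing side matters too, but your standard chamber orientation and its established rotation already fix that.

I would use the twenty or so clear circles, fit a centre to each, unwrap the angle in frame order and read the sign of its net change, giving each bead one vote. As the one precaution, step through one bead's saved frames in the viewer you will use for filaments, confirming that the calculated sign matches the motion on screen. Agreement with the established sense means the images are unmirrored, and the opposite means they are mirrored. I expect a nearly unanimous vote and would be very confident in it.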